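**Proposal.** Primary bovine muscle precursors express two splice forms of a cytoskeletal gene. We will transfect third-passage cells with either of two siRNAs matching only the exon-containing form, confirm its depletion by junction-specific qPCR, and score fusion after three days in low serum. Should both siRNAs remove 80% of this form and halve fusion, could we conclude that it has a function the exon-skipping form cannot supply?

**Review.** That inference treats a product as unchanged because the reagent wasn't aimed at it. Yet suppressing one product of a gene can alter the others indirectly, possibly through compensatory regulation, although the cause is unsettled.

Your argument needs the skipping form to remain at its normal level. If it declines too, poor fusion could reflect a shortage of total protein, and you would be proposing a special function that may not exist. If it climbs, the excess might itself hinder fusion.

In mammary epithelial cells, an siRNA against one isoform commonly raises or lowers another, usually more modestly than the target, with the direction depending on the siRNA. For bovine muscle cells at three days this is only a suspicion, but it is easily checked.

Quantify both forms and a shared exon for every siRNA, preferably four, in three independent transfections. Look for recurring shifts larger than the variation between control transfections. Add a knockdown of the skipping form. Your claim would be strongest if fusion suffers wherever the skipping form ends up, and if targeting that form gives a different result.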